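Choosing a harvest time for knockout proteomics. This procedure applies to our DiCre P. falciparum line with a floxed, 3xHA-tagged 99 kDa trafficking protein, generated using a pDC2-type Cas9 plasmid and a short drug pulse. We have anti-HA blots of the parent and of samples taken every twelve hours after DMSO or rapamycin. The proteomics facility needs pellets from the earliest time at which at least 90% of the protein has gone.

Establish which band is the target before choosing a time. HA-tagged Cas9 can persist after selection, giving bands near 168 and 95 kDa that the parent lacks. If the lower one merges with an equally bright target, complete loss reads as 50%, and the threshold is never reached.

1. Inspect the plasmid map, because steps 2 and 3 are needed only if Cas9 carries HA.
2. Blot a stage-matched line with the same Cas9 and no tagged target beside the parent and both treatments. Require its 168 kDa band, since a control that has lost Cas9 reveals nothing.
3. Use an extended run and image the entire membrane, as the target may lie just above the presumed fragment. How often Cas9 persists is unknown, so check clones too.
4. Identify the band that both controls lack and that disappears after PCR-confirmed excision. If it is unresolved, switch to a target-specific antibody, because a merged band understates depletion.
5. For that band alone, divide the loading-normalised rapamycin signal by its time-matched DMSO value. Harvest when the ratio first reaches 0.10 or less, since waiting longer invites secondary effects.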